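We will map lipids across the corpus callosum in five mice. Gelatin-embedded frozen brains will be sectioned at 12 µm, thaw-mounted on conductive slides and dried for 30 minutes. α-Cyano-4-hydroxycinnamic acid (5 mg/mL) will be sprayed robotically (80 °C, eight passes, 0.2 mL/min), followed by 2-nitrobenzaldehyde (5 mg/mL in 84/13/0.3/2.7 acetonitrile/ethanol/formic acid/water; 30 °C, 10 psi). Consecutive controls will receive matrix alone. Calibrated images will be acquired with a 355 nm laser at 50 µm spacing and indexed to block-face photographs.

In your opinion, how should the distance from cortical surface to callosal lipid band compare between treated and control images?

I start with what fixes this distance: the position of myelin-rich white matter relative to the edge of a section that is already mounted and dried. To change it, the second spray would have to move either the tissue or its lipids.

Could acidified organic solvent shrink, crack or lift the section? The callosum lies roughly a millimetre below the cortical surface, so a shift of one 50 µm pixel would need about 5% distortion across the cortex. Soaking loose tissue might do that, but a dried 12 µm section adheres across its whole underside, and a fine, mostly acetonitrile mist evaporates quickly. With only 2.7% water, it should barely swell the gelatin either. I would expect any movement to be well below a pixel, and the block-face photographs would expose gross damage.

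I also wonder about lipids redissolving and spreading. Brief wetting could move them locally, perhaps by micrometres to a few tens of micrometres as a rough estimate, but that would soften the band's edges without shifting its centre. Larger movement would need solvent pooling. The reagent may also change ion yields, so I would locate the band from each image's own intensity profile for the same lipid, rather than from a shared absolute threshold.

I therefore expect the distance to be the same in treated and control images, within about one or two pixels (50 to 100 µm) for sampling and registration, with no systematic shift across the five mice, even if the band's brightness differs.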